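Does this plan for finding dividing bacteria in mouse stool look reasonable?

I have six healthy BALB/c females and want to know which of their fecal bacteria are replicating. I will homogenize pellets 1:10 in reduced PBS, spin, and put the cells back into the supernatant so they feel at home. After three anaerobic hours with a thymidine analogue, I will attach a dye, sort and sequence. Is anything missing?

Best answer: You would probably see almost no positives and wrongly conclude that the community is dormant. Supernatant that dilute gives essentially no EdU labeling, likely because it cannot sustain replication.

Combine it with an equal volume of reduced, hemin-supplemented BHI, then use 20 µM EdU at 37°C for your three hours. That should label about as well as broth alone. Only one lab's mice support this ratio, so include pure-broth and clicked no-EdU controls. Describe the sorted taxa as able to replicate in that medium, since you haven't measured replication in the gut.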